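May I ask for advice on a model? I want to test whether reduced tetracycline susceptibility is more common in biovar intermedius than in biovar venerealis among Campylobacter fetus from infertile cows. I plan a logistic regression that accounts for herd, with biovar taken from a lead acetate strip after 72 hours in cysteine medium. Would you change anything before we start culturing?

Your predictor needs attention first. Some intermedius isolates test negative at 72 hours and would enter the wrong group, distorting the odds ratio. Keep negative vials until day five and read them again, by which time most of those isolates are positive. Include only isolates with both nahE and ISCfe1 by PCR, choosing ISC2 primers if you can. Where strips remain white, amplify the L-cysteine transporter locus. Code 310 bp as venerealis and 714 bp as likely intermedius, keeping the strip result on record. Then fit your regression to those labels.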